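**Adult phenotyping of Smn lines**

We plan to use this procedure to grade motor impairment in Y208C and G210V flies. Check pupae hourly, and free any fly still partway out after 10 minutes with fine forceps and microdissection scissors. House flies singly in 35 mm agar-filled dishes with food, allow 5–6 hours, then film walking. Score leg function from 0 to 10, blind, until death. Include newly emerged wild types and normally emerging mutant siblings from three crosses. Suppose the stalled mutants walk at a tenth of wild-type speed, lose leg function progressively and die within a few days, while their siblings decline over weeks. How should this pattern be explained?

What does my walking readout actually respond to? It needs working motor neurons and muscles, intact legs, and a fly with enough water and energy to move. Only the stalled flies meet the scissors, so I have to consider whether the rescue itself produces the phenotype.

If these flies had no underlying motor defect, I'd expect handling damage to be hit or miss, with a torn leg here, a leaking wound there, and many flies walking well. Damage would usually be obvious at the first filming. To explain a tenfold slowing followed by progressive leg failure, careful removal of a dead pupal case would have to injure nearly every fly badly, which is unlikely. The flies also failed at a demanding motor task before I touched them, and their untouched siblings decline too.

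Could being stuck do it? With hourly checks, a fly might be trapped for a little over an hour, long enough for some cuticle to set awkwardly. That could crumple wings or bend a leg, but it would give a mostly fixed defect, and 5–6 hours allows recovery from exertion. Later on, a weak fly may struggle to feed. The agar limits drying, but starvation could well shorten its last days, so I wouldn't treat survival as a pure measure of neuromuscular decline.

I'd explain the pattern as variable severity of SMN deficiency. The worst-affected flies are too weak to finish emerging, walk poorly, lose leg function quickly and die early, while milder siblings follow a slower course. Stalling marks the severe end of that range, so I'd report the two groups separately, with the fraction stalled for each allele. The procedure is sound for this grading. Freeing a few wild types as they begin emerging would cheaply confirm that handling contributes little, although these data won't distinguish a nerve defect from a muscle defect.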